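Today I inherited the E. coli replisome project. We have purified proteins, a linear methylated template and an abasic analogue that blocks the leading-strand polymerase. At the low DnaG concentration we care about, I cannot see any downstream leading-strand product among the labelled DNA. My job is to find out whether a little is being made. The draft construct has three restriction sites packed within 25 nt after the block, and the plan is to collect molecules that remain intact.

I should spread those sites to about 20, 50 and 85 nt. Clustered cuts can spare lagging-strand daughters, while genuine gaps can outlast the whole wider window. Testing for downstream duplex won't help, since both daughters have it. I'll compare one, two and three enzymes, each with DpnI, and resolve the survivors' strands in a denaturing second dimension. Without ligase, I want the shortest window retaining stalled and restart strands but no Okazaki fragments. The spacing is only a qualitative guide from yeast. DnaG may leave shorter gaps, so this series must set my window.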